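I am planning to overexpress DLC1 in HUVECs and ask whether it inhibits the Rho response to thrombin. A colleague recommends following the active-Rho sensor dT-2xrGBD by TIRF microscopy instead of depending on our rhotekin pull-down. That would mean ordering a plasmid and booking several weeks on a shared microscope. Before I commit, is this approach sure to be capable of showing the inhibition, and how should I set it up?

Yes. In HUVECs, overexpressed DLC1 blocks thrombin-induced Rho activation at the basal membrane, and this sensor shows it by TIRF. Expect the signal to climb by about half in controls and stay flat with DLC1. A whole-culture pull-down shows efficient RhoA activation in both, so by itself it would mislead you.

Prepare control, wild-type DLC1 and GAP-dead R677E cells, all with low sensor expression. Choose expressing cells and take a frame every 10 seconds, from 3 minutes before thrombin until 12 minutes after. Track each footprint, divide its signal by its own baseline, and compare the groups at 2 minutes. Include vehicle additions and an inert membrane marker to reveal changes caused by handling or cell movement.

The movies will not identify the Rho isoform or measure resting activity. Local inhibition probably explains why lysates miss the effect, but to claim that it is confined to the basal membrane, you would have to exclude mixed expression and see preserved recruitment at other membranes by confocal imaging. Your question needs neither claim, so book the microscope.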